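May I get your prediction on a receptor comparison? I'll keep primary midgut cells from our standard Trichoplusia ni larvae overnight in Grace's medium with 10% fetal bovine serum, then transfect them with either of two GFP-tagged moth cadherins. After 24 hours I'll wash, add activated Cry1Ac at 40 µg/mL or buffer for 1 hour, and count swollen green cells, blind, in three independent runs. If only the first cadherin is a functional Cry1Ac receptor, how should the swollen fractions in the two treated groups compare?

Let's start by drawing the cell before we transfect it. It comes from the midgut of a standard, presumably susceptible Trichoplusia ni larva, which is the very tissue that Cry1Ac attacks. Its columnar cells already carry receptors, including ABCC2. GFP tells us which cells express our construct, but it doesn't tell us which receptor made them swell.

How large would that native response have to be to matter? It would need to swell most susceptible cells within the hour, leaving little room for an added cadherin to do more. Activated Cry1Ac is about 65 kDa, so 40 µg/mL is roughly 600 nM. That is far above the low nanomolar affinities typical of susceptible midgut membranes, so we should expect a response near its ceiling. The buffer wells won't expose this problem, because they will look healthy whichever receptor the toxin uses.

Could two days in culture remove that background? Primary cells can lose polarity and some brush-border protein, but we would need a nearly complete loss of receptor function at this dose, which is unlikely so soon. We also can't borrow the low sensitivity of Hi5 cells. They come from the same species, but they are an established line of non-midgut origin.

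So we should expect high, similar swollen fractions in both treated groups, well above buffer, even if only the first cadherin is functional. Any advantage for the first is likely to be small, and the second could wrongly look like a receptor. We can confirm the background by scoring toxin-treated GFP-only cells and non-green neighbours, which should swell too. To compare the cadherins, we should move to a poorly responsive host such as Hi5 or Sf9, check that both proteins reach the surface, and run a concentration series against GFP alone. There, only the first should increase swelling above background.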